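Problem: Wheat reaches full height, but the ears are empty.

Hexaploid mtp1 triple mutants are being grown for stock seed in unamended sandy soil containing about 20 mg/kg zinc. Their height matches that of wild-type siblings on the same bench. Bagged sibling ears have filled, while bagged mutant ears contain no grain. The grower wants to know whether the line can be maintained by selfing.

Writing the line off as inherently sterile would overlook zinc toxicity. Without MTP1, even this soil can prevent seed set despite healthy growth, and ordinary compost sterilises both sexes.

Restart with seedlings. Wash away all soil, transplant into equal parts sand and perlite by volume, and apply a balanced feed containing only 0.005 µM ZnSO₄ three times weekly to maturity. Seed set should return. The evidence is limited to one cultivar, so confirm recovery against wild-type siblings grown the same way, and measure anther zinc if ears remain empty.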